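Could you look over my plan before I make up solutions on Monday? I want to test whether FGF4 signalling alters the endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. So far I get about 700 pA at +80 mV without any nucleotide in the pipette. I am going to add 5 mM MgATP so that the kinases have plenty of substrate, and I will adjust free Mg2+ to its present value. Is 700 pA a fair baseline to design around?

Your recipe would probably give nearer 220 pA, so I would drop to 1.5 mM MgATP. You may have read that TRPM6 makes the channel insensitive to MgATP, but that describes overexpression. In your cells it merely shifts half-inhibition from about 1.5 to 3.2 mM, even with free Mg2+ matched.

First, estimate each option as 700 / (1 + (c/3.2)^1.8) pA, with c in mM. That leaves about 30% at 5 mM and 80%, or 560 pA, at 1.5 mM.

Next, show with a positive control that FGF4 signalling works in cells dialysed with 1.5 mM. The curve cannot tell you how much ATP the pathway needs.

Then interleave nucleotide-free and 1.5 mM recordings, reading +80 mV at about 400 seconds. My figures are calculated from a fit, so titrate and refit if your ratio is far from 0.8. Confirm that the current rectifies outwardly and is suppressed by high internal Mg2+.

Finally, work out your cell numbers from the amplitude and variance you get with MgATP present.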